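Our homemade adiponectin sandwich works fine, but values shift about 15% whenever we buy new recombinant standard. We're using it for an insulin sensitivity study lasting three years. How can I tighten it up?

Stop letting each new recombinant lot define your scale, and anchor the assay to a large serum pool instead. Lots differ in stated mass, activity and multimer composition, so a 15% shift is unsurprising. Native adiponectin is stable frozen, and a pool resembles your samples better than any recombinant does.

Make the pool from the same matrix as your study samples and freeze single-use aliquots at −80°C, enough for three years plus half again, split between two freezers. Assign its value against your current standard over about ten independent runs, then keep that value fixed. Provided it dilutes in parallel with individual samples, use it as the calibrator on every plate. With adiponectin at µg/mL levels, 20 to 50 µL per aliquot is plenty.

If you prefer a recombinant curve, buy one lot for the whole study, reconstitute with carrier protein as the supplier directs, and freeze single-use aliquots in low-binding tubes. When a change is unavoidable, run old and new lots alongside the pool and about 20 samples on three days, and assign the new lot a corrected value. A single factor only works if the curves are parallel. Reserve single lots of both antibodies too.

Put separate low, medium and high controls on every plate and chart them, aiming for a between-run CV under 10%. Repeat a plate if one control is beyond three standard deviations or two are beyond two. Make the large sample dilution in two or three steps, pipetting at least 10 µL each time, since this is often the next biggest source of error.

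Above all, if the study allows it, bank the samples and measure them together at the end, with each participant's visits on one plate and treatment groups balanced across plates. That keeps lot changes out of your within-person comparisons. For data already collected, rerun about 20 samples from each old lot to derive a correction.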